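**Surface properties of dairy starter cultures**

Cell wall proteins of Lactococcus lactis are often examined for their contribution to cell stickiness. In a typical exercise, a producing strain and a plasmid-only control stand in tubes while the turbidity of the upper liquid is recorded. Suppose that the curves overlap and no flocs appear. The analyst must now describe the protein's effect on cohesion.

Overlapping curves arise whenever suspended cells fail to form sinking clumps, even if they would cohere once pressed together. Before declaring no effect, supply that contact. Centrifuge density-matched cultures at about 3,200 × g for five minutes. Without decanting or resuspending, roll the tubes at 33 rpm and sample the top for OD600 over two hours. Repeat with three independent cultures. A smaller area under the producer's curve indicates greater resistance to dispersal. Experience across species is scant, so tune the conditions until control turbidity climbs over several readings.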